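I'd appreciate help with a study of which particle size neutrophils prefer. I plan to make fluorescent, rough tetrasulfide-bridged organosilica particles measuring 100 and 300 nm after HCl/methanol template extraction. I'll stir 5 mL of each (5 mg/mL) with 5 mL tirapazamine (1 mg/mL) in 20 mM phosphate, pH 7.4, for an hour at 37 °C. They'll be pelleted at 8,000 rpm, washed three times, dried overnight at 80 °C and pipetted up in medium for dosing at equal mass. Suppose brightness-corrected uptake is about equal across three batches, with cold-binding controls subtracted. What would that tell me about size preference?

The obvious reading is that neutrophils take up similar masses of both sizes, which would mean roughly 27 times as many small particles. That depends on the cells actually meeting separate 100 and 300 nm particles.

An hour in warm phosphate should erode little organosilica without a reducing agent, and wet pellets can usually be redispersed. Drying overnight at 80 °C is much more serious. Capillary forces pack the particles together, and surface silanols condense at the contacts, producing hard aggregates that pipetting will not break. Both preparations will probably reach the cells as clumps, many of them micrometres across, which neutrophils readily engulf. Brightness correction and cold controls cannot fix this, and all three batches would share the fault.

Keep the particles wet after washing, and dry only a separate aliquot to determine mass concentration. Sonicate the dosing stocks, then confirm by dynamic light scattering in medium that the sizes remain distinct before comparing uptake.

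As planned, equal uptake would most likely reflect similarly aggregated material and would leave size preference unanswered.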